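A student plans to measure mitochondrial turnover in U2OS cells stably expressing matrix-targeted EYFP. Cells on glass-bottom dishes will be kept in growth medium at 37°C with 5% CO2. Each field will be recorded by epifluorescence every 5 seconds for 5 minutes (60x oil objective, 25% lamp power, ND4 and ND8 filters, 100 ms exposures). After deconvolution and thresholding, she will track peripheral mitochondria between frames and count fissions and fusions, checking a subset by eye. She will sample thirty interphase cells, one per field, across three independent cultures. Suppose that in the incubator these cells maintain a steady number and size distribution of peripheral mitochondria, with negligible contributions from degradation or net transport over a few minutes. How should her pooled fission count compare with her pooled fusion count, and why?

Matrix-targeted EYFP fills the interior of each mitochondrion, so thresholding turns the thin cell periphery into a set of trackable objects. A fission ordinarily adds one object and a fusion removes one. With negligible degradation and net transport, the change in number is essentially fissions minus fusions, so a steady population requires equal average rates.

That balance applies on the microscope provided that recording does not disturb the cells. Excitation light deserves a thought, because photodamage fragments mitochondria and would push fission above fusion. Here, however, the ND4 and ND8 filters together transmit one thirty-second of the light, leaving about 0.8% of full lamp output at the 25% setting. About sixty exposures of 100 ms add up to only six seconds of this dim illumination per field. With medium, temperature and CO2 also maintained, appreciable fragmentation within five minutes is unlikely.

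Mitochondria that merely touch and separate can be scored as a fusion and a fission, while rapid pairs of real events can be missed between frames. Both errors affect the two totals about equally.

Her pooled fission and fusion counts should therefore be approximately equal, with a ratio close to 1:1. Individual cells may show an excess of either by chance, but these differences should largely average out across thirty cells, because maintaining a steady number requires each split to be offset, on average, by a merger.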